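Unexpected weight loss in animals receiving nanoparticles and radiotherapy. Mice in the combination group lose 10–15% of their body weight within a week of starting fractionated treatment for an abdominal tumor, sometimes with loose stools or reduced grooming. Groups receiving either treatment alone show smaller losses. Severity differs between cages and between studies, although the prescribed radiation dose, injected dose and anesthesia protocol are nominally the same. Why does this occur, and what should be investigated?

The most likely cause is radiation injury to the intestine, enhanced by the particles. The timing and loose stools fit, and small differences in how much bowel lies in the field would explain the variability. Investigate in this order:

1. Check positioning and delivered dose with setup images and film in a phantom. If the worst losses track bowel exposure, tighten collimation, shield or change beam angles.
2. Measure particles in blood, washed bowel wall and tumor at irradiation time, and check each batch's size and endotoxin. If bowel or blood levels are high, lengthen the interval until they fall while tumor levels hold, or lower the particle dose. If losses track batch and your particles are around 6 to 8 nm, compare sizes by Taylor dispersion, since a shift that light scattering misses may slow renal clearance.
3. Compare anesthesia duration, body temperature and food intake, since slow recovery compounds gut injury. Standardize warming and treatment time of day.
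4. Look for cage effects, including water access, supplier and microbiota, and distribute treatments across cages.

The quickest start is to plot existing weight losses by cage, batch and irradiation session. Jejunal histology about 3.5 days after irradiation can then confirm greater crypt loss than with radiation alone.

Meanwhile, involve the veterinarian, weigh daily, and provide wet food and warmed subcutaneous saline, typically 0.5 to 1 mL, using the same criteria across groups. These losses approach common humane endpoints of 15 to 20%. If they persist, reduce the dose per fraction or add rest days.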